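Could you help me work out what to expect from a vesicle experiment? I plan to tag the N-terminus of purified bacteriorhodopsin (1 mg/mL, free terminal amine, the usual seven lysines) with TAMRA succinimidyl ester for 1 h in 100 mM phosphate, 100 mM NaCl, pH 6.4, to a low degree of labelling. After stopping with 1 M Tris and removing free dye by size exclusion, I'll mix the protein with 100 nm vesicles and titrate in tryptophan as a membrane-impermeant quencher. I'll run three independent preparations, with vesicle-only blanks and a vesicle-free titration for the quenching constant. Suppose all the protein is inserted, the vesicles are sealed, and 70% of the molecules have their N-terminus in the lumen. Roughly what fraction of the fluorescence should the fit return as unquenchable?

The detail that matters is pH 6.4. A succinimidyl ester can also label lysines, and since most of bacteriorhodopsin's lie on the face opposite the N-terminus, dye there would report the wrong side. However, only unprotonated amines react. With a pKa of roughly 7.5 to 8, the terminal amine is a few percent unprotonated, against about 0.01% for a lysine with a pKa near 10.5. One of the seven lysines is also occupied by retinal. Even allowing for the other six being better nucleophiles, the N-terminus should take most of the dye, and your low degree of labelling preserves that preference.

Stray label would also have little leverage. If a tenth of the dye sat on the opposite face, the protected fraction would be 0.9 × 0.70 + 0.1 × 0.30 = 0.66, which is probably within the scatter of your fits.

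You should therefore expect **roughly 70% of the fluorescence to be unquenchable**, with about 30% accessible to tryptophan, corresponding to the molecules whose N-terminus faces outward.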